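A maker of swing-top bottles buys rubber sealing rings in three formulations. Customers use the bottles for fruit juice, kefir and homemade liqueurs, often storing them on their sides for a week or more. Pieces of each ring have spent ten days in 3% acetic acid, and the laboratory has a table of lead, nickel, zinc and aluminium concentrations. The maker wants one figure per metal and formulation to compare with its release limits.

The usual approach takes the acid figure as a ceiling, because acids dissolve metals. Its flaw is that release also depends on how each metal is held in the rubber and which liquid can reach it.

Let q(e,s) be the mass of element e released per unit area into liquid s during the exposure. A piece of area A in volume V gives

C(e,s) = q(e,s) × A/V.

Nothing here forces q to be greatest in acid. For zinc and aluminium it usually is, but 50% ethanol, representing dairy and alcoholic contents, can remove much more nickel or lead, the latter sometimes by over a hundredfold. Extraction of organic additives is a possible, unproven explanation. Evidence is too sparse to supply conversion factors, so both terms must be measured for every formulation.

The ring must meet each limit in both liquids, which is true exactly when the larger value meets it. The required figure is therefore

C*(e) = max[C(e, 3% acetic acid), C(e, 50% ethanol)].

To make the terms comparable, fix geometry and time. Immerse separate replicate pieces in polypropylene tubes at 2 mL/cm², counting edges, for ten days at 40 °C. Release need not be proportional to time, so one day cannot substitute. Blotted weights at days zero, one and ten flag degradation if a large gain reverses.

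Next, equalise the measurement. Spike extracts with ruthenium, dilute tenfold with 3.5% nitric acid, sonicate off ethanol for 90 minutes at 70 °C, restore the volume and read by ICP-MS, correcting dilution against the spike. Contamination adds to C, so each liquid needs fully processed blanks and its own quantification limits.

Finally, compare C* with the limit, rescaling for known geometry:

C(use) = C* × (A/V in use) ÷ (A/V in the test).

Repeat marginal values, and verify important failures in the actual drink, which simulants only approximate.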